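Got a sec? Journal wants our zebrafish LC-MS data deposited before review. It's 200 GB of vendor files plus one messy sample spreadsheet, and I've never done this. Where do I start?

Start by opening a submission today with MetaboLights if it's metabolomics or lipidomics, or PRIDE if it's proteomics, unless the journal names a repository. Both are free and keep data private with reviewer access, and 200 GB is manageable.

The spreadsheet is the real work. Make a copy with one row per run, giving the exact filename, sample ID, group, strain, age or stage, tissue, batch and ion mode. Include blanks and QCs, and note how many fish went into each pool. Check it against an exported file listing, because mismatched names commonly fail validation, then paste it into the repository's template. You'll also need your methods and processed results.

Keep the vendor files unchanged. If each run is a folder, zip each separately. Should you need mzML, ProteoWizard's msconvert is free and handles most formats. Try one file first, then send the rest by Aspera or FTP on a wired connection. At 100 Mbit/s, that's about five hours at best, so leave it overnight.

Once it passes validation, put the accession in your data availability statement and send the editor the reviewer access details, testing them yourself first. Set the release date comfortably beyond review. Processing can take days to weeks, so tell the editor now that it's under way. If time is very short, MassIVE is usually quicker.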